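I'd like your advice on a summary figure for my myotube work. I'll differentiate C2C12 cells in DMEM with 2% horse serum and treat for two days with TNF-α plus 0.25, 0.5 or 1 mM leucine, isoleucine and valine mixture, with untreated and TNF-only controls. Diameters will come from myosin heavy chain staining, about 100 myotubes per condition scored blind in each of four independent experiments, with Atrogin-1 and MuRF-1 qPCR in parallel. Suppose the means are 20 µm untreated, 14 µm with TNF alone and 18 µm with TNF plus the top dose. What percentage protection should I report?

I'd report about 67% protection against the TNF-induced loss of diameter. TNF takes the mean from 20 to 14 µm, a loss of 6 µm, and the top dose preserves 4 µm of that. The calculation is (18 − 14)/(20 − 14) × 100. The treated myotubes reach 90% of the untreated diameter, but that figure isn't the protection, since TNF alone already leaves them at 70%.

Could the amino acids themselves be harming the cells and skewing the measurement? Standard DMEM already contains about 0.8 mM of each, so even if your top dose means 1 mM of each, you are only a little more than doubling the usual supply. That adds about 3 mOsm to a medium of over 300, and C2C12 myotubes should tolerate it comfortably for two days. Mild toxicity would also tend to thin them. To mimic protection, it would have to kill the thin ones selectively, which is implausible at this dose, so I'd take the diameters at face value.

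For the figure, calculate protection within each experiment using its own untreated and TNF-only means. Plot those four values at each dose with their mean and confidence interval, keeping n as four. That mean may differ slightly from 67%. Show the raw diameters and the Atrogin-1 and MuRF-1 results alongside. Your legend could read, “The 1 mM BCAA mixture prevented approximately two-thirds of the TNF-α-induced reduction in myotube diameter.”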